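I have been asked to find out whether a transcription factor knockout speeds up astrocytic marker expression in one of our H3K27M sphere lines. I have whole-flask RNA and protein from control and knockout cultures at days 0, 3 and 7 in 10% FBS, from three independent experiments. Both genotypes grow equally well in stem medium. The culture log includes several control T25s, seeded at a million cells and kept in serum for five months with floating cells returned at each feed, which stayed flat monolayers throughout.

My first question is whether a week is long enough. It can be misleading in lines where controls flatten, die back for two or three weeks, and then regrow floating spheres. In those lines I would count spheres at weeks four to five and harvest the floating and attached cells separately, since attached controls can switch off the factor and pass for knockouts.

The log settles that for this line. The controls had plenty of cells, their floaters were kept, and five months produced no spheres. A late count would compare zero with zero, and there is no sphere fraction to separate. The early whole-flask samples suit the question, so I will analyze them in the ordinary way.

1. I will check RNA quality and reverse-transcribe equal amounts, including controls without reverse transcriptase.
2. I will run qPCR for GFAP and AQP4, with OLIG1 as a progenitor marker. I also need two reference genes that stay steady in serum.
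3. After confirming that primer efficiencies are close to 100%, I will calculate ΔCt as the marker Ct minus the mean reference Ct. Subtracting the day 0 control ΔCt from the same experiment gives ΔΔCt, and relative expression is 2^(−ΔΔCt).
4. I will average technical replicates and model ΔCt by genotype, day and their interaction, with experiment as a block. The interaction tells me whether the knockout changes the response over time.
5. I will blot for GFAP to see whether protein follows RNA, and for the factor itself to confirm the knockout and track its level in controls.
6. I will plot all three experiments and report differences with confidence intervals.

If the astrocytic markers rise earlier in the knockout, I will report faster induction during the first week and suggest a guide-resistant rescue to confirm specificity. I can start with the samples already in the freezer.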